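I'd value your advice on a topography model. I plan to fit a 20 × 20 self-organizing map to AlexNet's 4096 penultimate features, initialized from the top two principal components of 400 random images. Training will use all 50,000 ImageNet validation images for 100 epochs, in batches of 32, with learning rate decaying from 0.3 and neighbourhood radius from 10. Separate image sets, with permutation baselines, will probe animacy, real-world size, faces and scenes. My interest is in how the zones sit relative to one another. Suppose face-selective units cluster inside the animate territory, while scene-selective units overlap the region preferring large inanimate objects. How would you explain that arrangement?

Each map unit is a weight vector in AlexNet's feature space, and its response reflects how well an image's features match that vector. Training pulls neighbouring units towards similar vectors. A selective zone therefore marks a part of feature space that the probe images occupy, and overlapping zones indicate shared features. Faces share eyes, curved contours and skin or fur textures with animals, while scenes share straight edges and extended structure with buildings, furniture and vehicles.

One concern is that a self-organizing map makes smooth patches from almost any input, and principal-component initialization lays the dominant axes across it from the outset. However, neither determines which independently probed categories coincide. If faces and animals had unrelated features, patches could still appear, but face units would have no consistent reason to fall inside the animate territory. The initialization uses no labels, and 100 epochs starting from a broad neighbourhood should leave it influencing mainly orientation. Overlap baselines should preserve smoothness, as permuting image labels does.

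Another concern is that the probes could share incidental content, such as scenery behind large objects or faces on animals. To explain the whole arrangement, that content would have to be nearly the only link between the categories. This is unlikely given their extensive shared shape and texture, although it could strengthen the overlap.

The arrangement is best explained as a smooth, two-dimensional expression of similarity already present in AlexNet's features. Animacy and real-world size form broad divisions, faces occupy a compact part of the animate region, and scenes lie alongside large inanimate objects. The resemblance to ventral visual cortex shows that features learned for object recognition, combined with local smoothness, are sufficient to produce these relationships without dedicated face or scene mechanisms. It leaves open whether cortex develops them the same way.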